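A signal that reaches its maximum early conceals changes in the process behind it.

Interferon makes cells coat the compartments that house parasites with defence proteins. A kinase that opposes this coating can seem ineffective after strong interferon treatment, possibly because it has too much target to handle. Weak treatment reveals its effect.

Likewise, a colony-colour test for protein binding can give weakened mutants a normal score, possibly because anchoring in a membrane crowds the partners together. Removing the anchor exposes defects. Both tests become informative once a full response is harder to achieve.

**Exercise**

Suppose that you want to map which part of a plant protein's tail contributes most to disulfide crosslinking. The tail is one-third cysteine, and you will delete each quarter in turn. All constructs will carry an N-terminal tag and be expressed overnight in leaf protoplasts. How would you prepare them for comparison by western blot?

**Solution**

Every construct keeps many possible attachments, although one probably suffices to hold a subunit. Spare disulfides thus correspond to excess interferon or the anchor, and the oligomer band to coating or colour. Without reductant, every deletion might look normal, making each quarter seem dispensable.

Here you make the test harder in the sample buffer, by partially reducing the protein. Block thiols at lysis with 100 mM N-ethylmaleimide, then try 0, 1, 4, 10 and 30% β-mercaptoethanol, with identical protein concentration and heating. The range is wide because 4%, ordinarily considered fully reducing, can leave very cysteine-rich oligomers standing. Run each deletion beside the intact protein, and compare oligomer fractions at a dose where the intact protein gives both monomer and oligomer.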